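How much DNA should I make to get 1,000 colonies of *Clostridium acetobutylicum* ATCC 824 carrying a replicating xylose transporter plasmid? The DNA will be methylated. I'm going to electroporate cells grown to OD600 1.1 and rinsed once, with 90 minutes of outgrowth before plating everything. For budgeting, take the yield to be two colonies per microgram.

Colonies equal DNA mass times transformants per microgram times the fraction plated, so you would need 1,000 ÷ 2 = 500 µg. Making that much overlooks the term you can change most.

Harvesting at OD600 0.2–0.25, washing twice, adding 10% DMSO and recovering for four hours or more can multiply transformants per microgram by around 3,000. Apply these together, as no one step is proven responsible.

Not every lab sees the same gain, so run both preparations alongside each other. Switch if a clear advantage repeats in a second batch, and divide 1,000 by your measured yield to set the DNA budget.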